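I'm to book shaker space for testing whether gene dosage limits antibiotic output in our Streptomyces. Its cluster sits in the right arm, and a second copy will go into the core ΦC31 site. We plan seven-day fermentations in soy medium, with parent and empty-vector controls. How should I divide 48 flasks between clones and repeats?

Before counting flasks, I notice that my controls lack both the extra copy and its placement. Whatever accompanies a treatment gets counted as its effect, however often I replicate. In rodent malaria parasites, a supposed gene-activating domain can get credit for expression that its DNA-binding partner drives alone.

My unexamined partner is the core location, which could inflate the dosage effect. One relocated copy can equal two copies, probably through context, though labs disagree and sometimes it gains nothing. I need to check ours, which means another strain.

I'll delete the native cluster, confirm that production stops, and integrate the same construct, verifying site and copy number. Four strain types, with four independent clones or parental isolates each, in triplicate, fill 48 flasks. Relocated minus empty-vector titer will estimate the effect of moving, and two-copy minus relocated titer the effect of also having the native copy. I'll book the shaker for when the relocated clones are ready.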